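A hasty reader of FALCON-Phase output might decide that one parental copy of a genome lacks a gene. Yet this program, which separates the two copies, clips off sequence ends that fail to align with the main assembly. The gene may have been sequenced, assembled and then thrown away. Comparing input and output lengths exposes the loss.

More generally, a shortfall at the end of a procedure may have been created by the procedure, and supplying more input leaves that fault in place. Apply this to a bacterial culture.

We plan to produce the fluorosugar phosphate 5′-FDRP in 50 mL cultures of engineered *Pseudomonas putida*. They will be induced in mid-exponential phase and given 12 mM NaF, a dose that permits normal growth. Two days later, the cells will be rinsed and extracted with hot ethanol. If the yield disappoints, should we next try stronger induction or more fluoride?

Both proposals increase the input, while leaving unexamined a step that removes material and so can only lower the count. Decanting and rinsing are the clipping here, and product outside the cells is the unaligned sequence. Its loss would be mistaken for slow synthesis. Unlike a sequence file, though, discarded liquid cannot be reopened, so it must be saved at harvest.

The next experiment should be an assay of the medium, because that is where most 5′-FDRP lies in these cultures, contrary to what its charge suggests. Even a dose compatible with normal growth can injure membranes, although export remains another possible exit. Sample before fluoride and at about 2, 24 and 48 hours, keeping medium, wash and pellet. Spike pellets before extraction to measure recovery, and total the corrected amounts before altering induction or dose.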